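What happens to a true positive that doesn't look like the others?

Apple seeds can be called clones when their DNA matches their mother's closely enough. Some trees, for unknown reasons, match poorly even against a second sequencing of themselves. A cutoff borrowed from their relatives makes their clones look like products of outcrossing.

A protein's binding to radiolabelled RNA is usually scored at its expected position on a gel. But a minor, slower form can carry all the label, and nobody knows why. In both assays, a criterion fitted to ordinary positives erases an unusual class.

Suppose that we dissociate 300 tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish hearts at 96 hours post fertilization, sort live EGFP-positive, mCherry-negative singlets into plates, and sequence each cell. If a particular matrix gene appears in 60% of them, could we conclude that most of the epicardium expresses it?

That percentage describes only cells that passed a fixed test, and any class that tends to fail is underweighted. The red cutoff corresponds to the borrowed threshold or the expected band. The unusual positives are ventricular epicardial cells, some of which show weak, unexplained mCherry signal. The sample therefore probably favours the outflow tract, and a regional gene could pass for a majority trait. Before making claims about the whole epicardium:

1. Set gates with nonfluorescent and single-colour hearts, and view mCherry across all live green singlets.
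2. Count double-positive cells by region in single confocal sections of intact, stage-matched hearts.
3. If they are epicardial, collect and sequence them too.
4. Check for enrichment of postnb, wt1a and aldh1a2, and low sarcomeric transcripts relative to cardiomyocytes, then recalculate the percentage.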